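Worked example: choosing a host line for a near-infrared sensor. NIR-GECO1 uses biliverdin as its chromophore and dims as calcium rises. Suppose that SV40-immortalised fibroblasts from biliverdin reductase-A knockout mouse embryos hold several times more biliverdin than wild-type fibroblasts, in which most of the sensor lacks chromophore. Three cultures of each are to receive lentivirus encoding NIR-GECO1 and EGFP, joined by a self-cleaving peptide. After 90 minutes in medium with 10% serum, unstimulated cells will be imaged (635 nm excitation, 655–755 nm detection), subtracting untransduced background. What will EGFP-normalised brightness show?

NIR-GECO1 was developed for mammalian cells such as neurons, and it relies on the host to supply biliverdin and to keep resting calcium low. Normalising to EGFP further assumes that both proteins are made in a fixed proportion. The question is whether your fibroblasts meet those conditions.

Biliverdin supply is the one you are deliberately changing. Extra chromophore would do little if the sensor were already saturated, but most of it is empty in the wild type, so there is plenty of room for improvement. Serum could narrow the gap by supplying some biliverdin to both lines. However, 10% serum is an ordinary culture condition that leaves such proteins incompletely loaded, and 90 minutes in it is unlikely to erase a severalfold intracellular difference. I take that incubation to be the step just before imaging, after the usual two days or more for lentiviral expression.

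Higher resting calcium in the knockout could dim the sensor and mask better loading. To cancel a severalfold gain, though, it would need a substantial, sustained rise, and nothing about losing biliverdin reductase makes that likely in healthy, unstimulated fibroblasts.

The measurement itself should also hold up. EGFP needs no biliverdin and comes from the same transcript, so it corrects for differences in transduction. Free biliverdin is barely fluorescent, and subtracting each line's own untransduced background handles any difference in autofluorescence. Excitation at 635 nm is below the sensor's peak but equally effective in both lines, and your detection band covers its emission near 700 nm.

Expect clearly higher EGFP-normalised NIR-GECO1 brightness in the knockout fibroblasts, plausibly by a few fold, because more of the sensor carries chromophore. The gain need not match the biliverdin ratio exactly, since loading eventually saturates. For resting brightness, the knockout is the better host.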